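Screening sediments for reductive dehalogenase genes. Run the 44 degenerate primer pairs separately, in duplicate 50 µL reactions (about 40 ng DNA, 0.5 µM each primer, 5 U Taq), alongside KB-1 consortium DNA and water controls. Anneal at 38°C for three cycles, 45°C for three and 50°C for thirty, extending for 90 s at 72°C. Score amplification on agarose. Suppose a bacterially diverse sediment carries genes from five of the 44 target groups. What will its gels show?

I'm tempted to picture five positive lanes and 39 blanks, but I need to consider what else these primers can copy. Forty nanograms is roughly ten million bacterial genomes, spread over perhaps thousands of species, and the dehalogenase genes are a tiny fraction of that sequence.

Each degenerate primer is a mixture, and at 38°C and 45°C a partial match at its 3′ end can be enough for extension. Five units of Taq, about four times the usual amount, encourages that further. Would thirty cycles at 50°C clean things up? Not really, because once an accidental product has primer sequences at both ends, it is a perfectly matched template. Ninety seconds allows products up to roughly 1.5 to 2 kb, and shorter ones compete especially well. With this much sequence diversity, I expect mispriming to be common.

My controls wouldn't reveal its extent. Water has no DNA to misprime on, and KB-1 is a much simpler community rich in true targets. Duplicates can reproduce the same wrong band. Requiring the expected size will remove many artefacts, but across 39 target-free primer pairs some will probably fall close enough to pass on agarose.

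So I expect products in well over five of the 44 reactions, often smears or multiple bands, with some plausible-sized bands for absent groups. The five real groups will probably amplify among them, although rare ones could be outcompeted. Gel scoring alone will tend to overstate diversity, so I would excise and sequence the expected-size bands before counting any group as present.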